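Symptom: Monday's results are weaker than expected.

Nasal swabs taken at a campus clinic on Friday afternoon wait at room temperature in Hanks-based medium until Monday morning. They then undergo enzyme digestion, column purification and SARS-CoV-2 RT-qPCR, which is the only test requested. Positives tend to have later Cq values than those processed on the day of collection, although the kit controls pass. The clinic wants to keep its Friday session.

Most people first lengthen Monday's digestion or add more enzyme. Neither helps if nasal RNases have been cutting the RNA since Friday.

Instead, have proteinase K waiting in the tube when the swab is taken. Replace the medium with 1 mL of nuclease-free water containing 0.4 mg/mL enzyme. A batch lasts around two weeks on the shelf without additives. Viral RNA should then hold for up to three days at room temperature, probably because the RNases are digested.

On Monday, give the unopened tubes 30 minutes at 37°C followed by 30 minutes at 75°C, and then purify. This also avoids uncapping untreated specimens, though they count as infectious until your heating step is validated.

The three-day allowance has only modest evidence behind it. Mimic a weekend using intact virus in pooled nasal fluid, including a level near the detection limit, in both fresh and two-week-old tubes. Each cycle of delay relative to day zero means roughly half the RNA is gone. Confirm with paired patient swabs before changing the service.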